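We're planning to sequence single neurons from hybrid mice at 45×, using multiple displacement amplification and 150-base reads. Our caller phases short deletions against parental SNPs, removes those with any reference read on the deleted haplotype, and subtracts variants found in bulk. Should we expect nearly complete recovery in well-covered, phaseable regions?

Your caller makes a typical property compulsory, and real members of a class that lack such a property go uncounted. Immunologists lose many cells of one Thetis cell subset by requiring a marker that those cells barely express.

The property here is a spotless haplotype, which one mismapped or mis-clipped read can spoil. In human cells this costs about 30% of true deletions. I suspect that your neurons will also look less mutated than they are.

Measure recovery of known, phaseable germline heterozygous deletions with zero and then one reference read allowed. If recovery rises, allow one, still forbidding deletion reads on the opposite haplotype. Then fit each cell's candidate rate against read support as a plateau plus a decaying error term, and require enough support to bring estimated false calls below 10%.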